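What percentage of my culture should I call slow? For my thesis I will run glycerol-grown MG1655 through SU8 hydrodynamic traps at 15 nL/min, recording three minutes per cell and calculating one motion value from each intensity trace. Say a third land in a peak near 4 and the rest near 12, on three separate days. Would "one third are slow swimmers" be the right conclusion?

That would show only that a third moved little while filmed. Trapped MG1655 flips between vigorous and weak motion, so that peak can mix steadily slow cells with swimmers having a quiet stretch, and extra days repeat the mistake. Cut entry and exit, then plot each low scorer's intensity standard deviation over a sliding 5-second window, divided by an empty trap's. If many rise to the high level, a third is too many. Put two numbers in your thesis, time spent slow and cells that stay slow, beside the three-minute duration.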